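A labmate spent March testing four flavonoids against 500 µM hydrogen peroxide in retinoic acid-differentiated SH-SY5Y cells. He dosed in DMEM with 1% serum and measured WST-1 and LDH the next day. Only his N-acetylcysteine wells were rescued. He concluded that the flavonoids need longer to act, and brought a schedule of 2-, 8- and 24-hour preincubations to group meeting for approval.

Blaming timing this early could cost him another month in a medium that conceals protection. Rescue absent in DMEM with 1% serum can appear in Neurobasal with no preincubation at all. N-acetylcysteine succeeds in either, so it gives no warning.

He should first switch cells, a day ahead, to serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics, keeping DMEM plates alongside. Expect his peroxide dose to be roughly twice as damaging there, so he needs separate titrations, matched injury levels and toxicity checks in both media. He can then add closely spaced flavonoid doses with peroxide for 24 hours, including 1 mM N-acetylcysteine, 5 µM carnosic acid and cell-free blanks.

For both readouts, percent protection within a medium is 100 × (flavonoid with peroxide − peroxide alone) / (vehicle − peroxide alone). He should report confidence intervals and test the compound-by-medium interaction.

Support for this effect is limited to carnosic acid in one laboratory. If that reference fails in Neurobasal, he should examine its stock and the injury level before judging the flavonoids.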